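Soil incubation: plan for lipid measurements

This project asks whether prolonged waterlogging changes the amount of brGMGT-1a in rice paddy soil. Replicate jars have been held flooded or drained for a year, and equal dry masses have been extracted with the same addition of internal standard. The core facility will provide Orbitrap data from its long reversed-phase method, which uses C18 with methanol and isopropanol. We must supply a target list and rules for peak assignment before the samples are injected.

Many analysts would enter an early retention time for the target, reasoning that a bridge makes a molecule compact and that isoprenoid GMGTs precede their GDGTs. For brGMGT-1a, this would direct both fragmentation and integration to the wrong place. Our list will put it immediately after brGDGT-1a and allow for two apexes, provisionally 0.4 and 0.7 minutes later.

Because those delays are known from only one gradient and may not hold for soil isomers, setup will start with a reference extract of known brGMGT composition. The facility will inject it under normal-phase and reversed-phase conditions. We will use agreement between the distributions to check peak labels, and adopt the delays measured there.

For each jar, the brGDGT-1a ion at m/z 1022.010 will serve as the time marker. The search at m/z 1019.994 will give priority to its tail and the minute following its apex, after which an analyst will inspect all other retention times. Both ions will be extracted within roughly 3 ppm, since a gap of only about 9 ppm separates the marker from the target's second carbon-13 isotope peak.

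No peak will be accepted without MS/MS, however well its timing fits. The formula also belongs to brGDGT-1b, so we will require the suppressed loss of a complete alkyl chain that characterises a bridged lipid. Candidates that lose a chain readily will be excluded.

The software must retain both accepted apexes, and neither will be given a normal-phase isomer name. The value for each jar will be their combined area across all detected proton, ammonium and sodium adducts, divided by the internal standard area.

We will compare this value between flooded and drained jars. Lacking response factors, we will not report a true brGMGT-to-brGDGT ratio, and we will not extend these timing rules to more methylated homologues without testing them.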